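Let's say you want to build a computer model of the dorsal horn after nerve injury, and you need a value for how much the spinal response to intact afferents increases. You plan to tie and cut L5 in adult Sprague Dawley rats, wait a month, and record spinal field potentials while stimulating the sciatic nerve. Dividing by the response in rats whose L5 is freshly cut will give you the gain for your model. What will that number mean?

Look at what goes into the ratio. Your denominator contains only spared input. Your numerator contains L5 input as well, because during that month the cut axons grow around the tie and reconnect. A minority of L5 root filaments answer sciatic stimulation at two weeks, and most do at four. Feed that ratio into your model, and it will treat a restored pathway as stronger synapses from intact fibers. Moving the stimulus to the paw won't rescue you, since the axons get there in three to four weeks.

So, on recording day, put the old injury under the dissecting microscope. Find the strand that leaves ventrally, just proximal to the suture. Free the stump and all the regrowth, cut through them where you made the first injury, and then record. Evoked L5 responses are now gone.

You have also removed nearly all of L5's spontaneous firing, which could change the dorsal horn's excitability, so state that condition alongside your parameter. Then calculate the gain from the re-cut animals, and put that value in your model.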